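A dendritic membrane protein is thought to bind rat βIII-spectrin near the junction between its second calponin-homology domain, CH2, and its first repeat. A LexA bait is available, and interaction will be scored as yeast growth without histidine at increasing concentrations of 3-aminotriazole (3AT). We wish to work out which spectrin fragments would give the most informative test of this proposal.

Begin with the readout. Bait–prey complexes drive His3 production, and 3AT inhibits His3, so tolerance roughly ranks complex formation.

Now suppose that a prey at concentration P exposes its site a fraction f of the time. In a simple model, far from saturation, the amount of complex is proportional to fP/K, where K is the exposed site's dissociation constant. A small f therefore looks just like poor affinity.

If the element lowering f lies inside a domain, boundary cuts can remove it only by discarding that domain, which may also contribute to the site. Both choices can give a negative. Separating inhibitor from site requires an internal cut.

In βI- and βII-spectrin, the first CH2 helix behaves as such an element, and it survives deletion of CH1. Hence build one βIII prey from just after this helix through repeat 1, and another with the helix restored. Compare them over 0–200 mM 3AT, sampling closely below 10 mm.

With P and K unchanged, stronger growth implies larger f. Masking remains an inference, so check P by blotting, and test for new stickiness with bait mutants and equivalently cut paralogues.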